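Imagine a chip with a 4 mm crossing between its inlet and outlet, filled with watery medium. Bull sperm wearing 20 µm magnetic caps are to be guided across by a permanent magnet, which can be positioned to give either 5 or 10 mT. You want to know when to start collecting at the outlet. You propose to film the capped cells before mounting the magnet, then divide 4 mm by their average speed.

**1. The magnet is absent during filming but present during the crossing. Why does that matter?**

These swimmers move about 1.6 times as fast along their paths in the steering field, so the proposed films would understate guided path speed by about 40%. Each beat takes them farther, while beat frequency shows no detectable difference and would give you no warning.

**2. How should the filming change?**

Mount the magnet first and record in the chip. Choose 5 mT, which provides most of the gain, as 10 mT adds little. Capture three seconds at 500 frames per second and smooth each track over about 0.1 seconds. Track length divided by duration gives path speed.

**3. Can you now divide 4 mm by that speed?**

That works only for tracks aimed straight at the outlet, and faster paths can still wander. For each cell, divide its net advance toward the outlet by the recording time, then divide 4 mm by this rate. Run at 5 mT and start collecting at the early end of those predicted crossing times.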